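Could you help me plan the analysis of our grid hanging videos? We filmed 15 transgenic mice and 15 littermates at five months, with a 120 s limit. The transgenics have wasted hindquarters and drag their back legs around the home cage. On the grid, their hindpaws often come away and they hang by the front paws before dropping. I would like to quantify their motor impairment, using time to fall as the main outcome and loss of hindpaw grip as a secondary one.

Your outcomes suit these animals. Counting hindpaw releases as failures can mislead when mice are uncoordinated but still strong, because healthy controls may hang by their forelimbs during climbing while ataxic mice stay attached. Your transgenics have wasted hindquarters and drag their legs, so their dangling can reasonably be read as weakness.

1. Code the videos and keep the genotype list from the scorer, even though some animals will be recognisable.
2. Measure the time from inversion to falling as your primary outcome. Record how many mice in each group reach 120 s.
3. Compare the groups with Kaplan-Meier curves and a log-rank test, using one observation per mouse and censoring those still hanging at the limit.
4. Define hindpaw grip loss in advance, for example as the paws sliding off and the legs hanging limp, and apply that definition to both groups. Divide counts by hanging time, since early fallers have less opportunity to accumulate events.
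5. Report body weight, which affects hanging performance.

Interpret shorter latencies and more frequent grip loss as greater impairment.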